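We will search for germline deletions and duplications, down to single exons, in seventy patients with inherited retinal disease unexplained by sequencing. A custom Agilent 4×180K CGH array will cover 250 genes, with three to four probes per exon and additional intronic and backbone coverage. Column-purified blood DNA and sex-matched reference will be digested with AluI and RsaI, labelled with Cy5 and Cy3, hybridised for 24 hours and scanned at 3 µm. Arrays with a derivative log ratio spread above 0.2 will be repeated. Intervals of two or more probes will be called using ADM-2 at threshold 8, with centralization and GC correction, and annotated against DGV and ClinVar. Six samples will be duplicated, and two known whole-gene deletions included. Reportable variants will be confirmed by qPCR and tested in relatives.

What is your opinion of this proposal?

The scanner measures a fluorescence ratio at each probe, and ADM-2 scores an interval roughly by its mean log ratio, multiplied by the square root of the probe count and divided by the noise. I want to know whether a real single-exon change would reach eight. A heterozygous deletion ideally gives a log2 ratio of minus one, and a duplication about 0.58. At the permitted spread of 0.2, three or four probes give rough scores of nine to ten for the deletion and five to six for the duplication. Real ratios are often compressed, so deletions become borderline too. Cleaner arrays and informative intronic probes would help, but neither is guaranteed, and allowing two-probe intervals does not lower the score required.

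Would anything reveal those misses? The whole-gene deletions span many probes and should pass easily. Duplicates can agree while both miss an event, and qPCR only examines what was called. A patient with a small duplication could therefore produce the same report as a patient with none, while every quality check looked satisfactory.

I also considered false signals. A sequence variant under a probe or at a restriction site can mimic a small copy change, and GC content can produce waves. However, multiple probes, GC correction and independent qPCR make these unlikely to survive into a report. Sex-matched reference handles the X-linked genes, and column-purified blood DNA should label well. The design is thus much better protected against false findings than against false reassurance.

I would proceed with two changes. First, add known heterozygous single-exon deletions and duplications as controls, so that sensitivity is tested at the size being claimed. Second, use them to set a lower calling threshold for the targeted exons, probably around four to six, sending the additional plausible calls through the planned qPCR. I am fairly confident that threshold eight risks missing single-exon duplications and some deletions, although the extent depends on the noise actually achieved.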